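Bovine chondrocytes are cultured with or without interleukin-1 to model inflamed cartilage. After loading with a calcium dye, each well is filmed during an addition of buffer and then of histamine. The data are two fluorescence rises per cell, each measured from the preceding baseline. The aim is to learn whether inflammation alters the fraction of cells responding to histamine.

Suppose treatment makes a fraction p respond to fluid movement with amplitude A. Neglecting noise, buffer responses have mean pA and SD A√(p(1−p)). At p = 0.1, mean + 3 SD equals A, hiding histamine responses up to that size.

The threshold therefore needs a bound independent of p. Fix C above pooled untreated buffer noise and below clear responses, then score histamine against each well's `min(buffer mean + 3 SD, C)`. Estimate p separately by counting buffer rises above C. For chondrocytes, verify that this gap exists, and test nearby values of C.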